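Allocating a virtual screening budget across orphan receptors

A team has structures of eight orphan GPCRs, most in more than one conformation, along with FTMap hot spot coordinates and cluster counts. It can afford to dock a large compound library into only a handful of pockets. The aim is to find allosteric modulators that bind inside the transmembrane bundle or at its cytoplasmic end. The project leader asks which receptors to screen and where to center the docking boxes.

Docking cannot find ligands for a pocket that was never boxed, so the allocation depends on deriving a sound shortlist.

Suppose a mapping run retains N probe clusters. The orthosteric site captures O, lipid sites capture L, and other locations capture R. An allosteric cavity receives A = N − O − L − R. If its largest hot spot holds a fraction f of these, the count we read is f × A.

N is limited, so this count falls when competitors strengthen or when the cavity's share is split, even if its ability to bind a drug is unchanged. This bookkeeping is probably only part of the explanation, but it suggests why the soluble-protein criterion of 16 fails in GPCRs, where about half that can accompany potent binding. Three consequences follow.

First, needless competitors should go. Map only the seven-helix domain, with absent side chains restored.

Second, pockets should be compared within one run. Retain those containing one of the three highest FTMap hot spots, labeled 0 to 2. No reduced count has been validated as a substitute.

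Third, splitting should be undone. Run FTSite, which pools neighbors and ranks by probe-protein contacts, and admit its best three too. For remaining cavities, compute S = n₁ + n₂ + … over hot spots centered within about 5 Å, and admit those whose S reranks in the top three. Evidence for this summation is sparse.

Every term changes with conformation, so map all structures and accept success in any. Identify O and L by overlaying crystallographic ligands and lipids. Calibrate on relatives with known modulators, requiring a hot spot within 5 Å of the deleted ligand, and extend the family's rank limit if sites are lost.

Center the boxes on the surviving allosteric pockets, using counts to prioritize. Commit the budget in stages, because the false-positive rate is unknown. A receptor without survivors may still have a closed pocket or a membrane-facing site, which these programs cannot reliably assess.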